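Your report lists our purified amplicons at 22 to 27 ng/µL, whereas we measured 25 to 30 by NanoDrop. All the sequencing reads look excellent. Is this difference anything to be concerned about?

No, that difference is nothing to worry about. A gap of about 3 ng/µL, or roughly 10%, is ordinary variation between instruments at these concentrations. NanoDrop also tends to read a little higher than dye-based assays, because it counts everything absorbing at 260 nm, including leftover primers and nucleotides.

The excellent reads show that the template amount was suitable, so there is no need to remeasure or repurify. Keep preparing and submitting your amplicons the same way.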